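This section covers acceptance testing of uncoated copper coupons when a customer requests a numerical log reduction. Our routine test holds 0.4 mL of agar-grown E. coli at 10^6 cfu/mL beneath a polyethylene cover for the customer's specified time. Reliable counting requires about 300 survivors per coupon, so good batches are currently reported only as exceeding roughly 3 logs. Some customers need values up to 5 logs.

Analysts usually keep the inoculum low, fearing that extra cells will bind the copper and protect one another. This treats solid metal as a fixed dose and needlessly narrows the range. Reduction appears nearly constant across 10^5 to 10^9 cfu/mL.

1. Retain agar growth and the specified time, because both matter much more than density. Liquid-grown cells die less readily.
2. Prepare 2 × 10^8 cfu/mL in 1/500 nutrient broth. Since survivors = density × volume × 10^(−R), a 5-log kill leaves a countable 800.
3. Incubate inert controls equally long, so that R = log10(control count / copper count) isolates copper's effect.
4. Verify that a small inoculum survives equally in saline, fresh recovery broth and copper-exposed recovery broth, because continued killing inflates R.
5. Compare three densities concurrently using three independent cultures, because evidence is sparse and laboratories disagree. The confidence interval for the slope of R against log10 density should exclude any important change. Blank plates give only lower bounds.
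6. Record the raised inoculum on the certificate, since it modifies ISO 22196.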